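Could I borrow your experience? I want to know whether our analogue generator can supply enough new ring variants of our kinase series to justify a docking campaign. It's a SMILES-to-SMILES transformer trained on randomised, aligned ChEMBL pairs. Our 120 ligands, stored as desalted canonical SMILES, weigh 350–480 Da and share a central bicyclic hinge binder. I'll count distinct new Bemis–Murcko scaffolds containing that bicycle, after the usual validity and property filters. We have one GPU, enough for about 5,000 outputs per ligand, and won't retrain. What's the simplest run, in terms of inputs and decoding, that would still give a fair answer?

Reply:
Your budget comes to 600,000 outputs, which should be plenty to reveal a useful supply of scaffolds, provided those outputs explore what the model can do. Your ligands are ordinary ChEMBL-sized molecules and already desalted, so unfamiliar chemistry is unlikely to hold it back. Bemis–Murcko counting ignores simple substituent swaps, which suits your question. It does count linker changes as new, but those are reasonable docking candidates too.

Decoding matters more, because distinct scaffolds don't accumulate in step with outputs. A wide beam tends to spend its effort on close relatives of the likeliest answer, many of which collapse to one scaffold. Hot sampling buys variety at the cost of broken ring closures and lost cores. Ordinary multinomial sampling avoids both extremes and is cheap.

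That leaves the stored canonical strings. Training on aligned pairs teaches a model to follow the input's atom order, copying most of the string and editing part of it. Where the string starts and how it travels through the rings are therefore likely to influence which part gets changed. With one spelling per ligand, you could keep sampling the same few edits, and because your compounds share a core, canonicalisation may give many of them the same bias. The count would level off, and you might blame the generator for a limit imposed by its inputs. Which part of a string is likeliest to survive? Aligned pairs tend to start identically and the decoder writes left to right, so probably the beginning. You need the bicycle kept and its surroundings changed, which means the bicycle belongs there. Random starting atoms would often favour a side ring instead, risking wasted samples and an undercount.

I would renumber atoms until each ligand has a SMILES that opens with the bicycle, choosing the one that completes it earliest, and draw 5,000 multinomial samples from that. Pool, filter and count as planned. The argument doesn't establish the size of any gain, so first compare these inputs with canonical and randomly rooted ones on a few ligands, looking for better core retention and more new scaffolds.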